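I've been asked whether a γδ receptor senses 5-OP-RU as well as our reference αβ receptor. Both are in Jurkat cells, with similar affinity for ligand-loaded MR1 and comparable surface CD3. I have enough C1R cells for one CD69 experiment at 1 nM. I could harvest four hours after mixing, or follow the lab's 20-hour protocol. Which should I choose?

The longer option gives an inefficient process plenty of time to finish. Wherever a product accumulates towards a limit, slow and fast producers eventually look alike. I remember that some yeast mutants with poor chromosome pairing look much healthier after a long meiotic arrest, probably because the DNA breaks they need keep forming while they wait.

Here CD69 is what accumulates, and whichever receptor signals less efficiently gets the benefit of the delay. Similar affinity doesn't guarantee similar signalling, and I can't assume which is weaker. At 20 hours I could wrongly pronounce them equivalent.

I'll harvest at 4 hours. At this very dose, receptors some tenfold apart in early sensitivity can give the same CD69 overnight. I'll run triplicates of 100,000 Jurkat cells with 50,000 C1R cells, include vehicle wells, and give each line the same 4 hours on anti-CD3 to check its general responsiveness. With one dose, I'll report only how the early responses rank.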